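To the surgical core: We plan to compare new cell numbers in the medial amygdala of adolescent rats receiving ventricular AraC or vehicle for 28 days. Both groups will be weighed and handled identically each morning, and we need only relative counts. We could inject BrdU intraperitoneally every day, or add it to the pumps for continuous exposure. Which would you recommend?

People often object that injections miss divisions between doses, but that is acceptable when you need only relative counts. The choice turns on how far the label must move from where it is released. A point source supplies its neighborhood well, but losses along the path can starve remote sites, whereas the circulation passes close to cells throughout an organ. With BrdU in the pump, your amygdala would probably be such a remote site. Control counts could be near zero, understating cell addition and leaving no room to detect a decrease.

Please choose the injections. In rats, ventricular infusion of either drug acts mainly on periventricular progenitors and appears to leave the medial amygdala untouched, probably owing to clearance. The customary BrdU range is 50–200 mg/kg daily, and you should use the least that gives dependable counts with normal growth.

Your AraC would still be coming from the ventricle, so book a pilot with us first. We'll count the amygdala alongside the anteroventral periventricular nucleus. A drop in the latter would show that the pumps work, but you need a drop in the amygdala too before going ahead.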